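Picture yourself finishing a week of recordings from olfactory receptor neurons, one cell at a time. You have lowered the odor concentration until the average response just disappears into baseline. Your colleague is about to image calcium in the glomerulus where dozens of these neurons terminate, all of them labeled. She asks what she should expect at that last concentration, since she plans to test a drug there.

Answering "nothing" risks setting the threshold too high. An extra spike vanishes in one cell's spontaneous activity, but she collects dozens of axons at once, in every animal. Divide the plausible rate increase by its trial-to-trial noise, then multiply by the square root of the axon count. That best-case detectability can leave room for optical noise.

Tell her to expect a small response, average fluorescence changes over the whole glomerulus, and check solvent and higher doses. Her drug might act on the terminals themselves, so she needs spike dose-response curves before claiming altered receptor sensitivity.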